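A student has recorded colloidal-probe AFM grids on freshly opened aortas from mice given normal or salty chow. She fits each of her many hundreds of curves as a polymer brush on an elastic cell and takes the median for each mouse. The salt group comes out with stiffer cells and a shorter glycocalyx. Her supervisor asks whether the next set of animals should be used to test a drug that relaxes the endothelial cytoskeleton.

**Question 1. Do the medians justify the drug experiment?**

They do not yet justify it. An excised aorta has both coated and bare regions. Bare cells often resist more stiffly at depth, so the model gives them a fictitious short brush and an inflated modulus. A larger share of bare sites could shift both medians without any cell becoming stiffer.

**Question 2. How should she reanalyze the curves?**

She should classify them before interpreting them, including those with no modulus plateau.

First, she obtains shallow and deep moduli by fitting F = (16/9)E√R δ^(3/2) near contact and near peak force, with probe radius R and indentation δ. Taking δ and contact position Z₀ from the deep fit, she computes separation h = Z₀ − Z + d + δ, where Z is piezo travel toward the tissue and d is deflection.

Next, she fits F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 for tentative length L and grafting density N. She runs a two-component Gaussian mixture on log L and log deep modulus from many random starts, and uses the best solution to give each curve its likeliest label.

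Long, soft sites are covered and retain L, N and the deep modulus. Short, stiff sites are bare and retain only the shallow modulus. For each mouse, she reports covered fraction, log-averaged covered length and class moduli, and effective coverage, which is covered fraction times mean covered-site NL.

**Question 3. What would support going ahead?**

Higher moduli within a class would support targeting the cytoskeleton. A fall in coverage alone would point toward protecting the glycocalyx. Because the labels are mechanical inferences with little independent validation, she should first check for two distinct clusters, patches on the maps and covered-site shallow moduli of roughly 0.1–0.5 kPa.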